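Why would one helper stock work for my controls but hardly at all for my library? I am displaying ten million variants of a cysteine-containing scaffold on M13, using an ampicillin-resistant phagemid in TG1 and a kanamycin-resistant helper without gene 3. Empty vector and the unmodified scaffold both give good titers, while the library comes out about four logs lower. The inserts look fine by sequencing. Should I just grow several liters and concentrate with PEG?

Concentrating would leave the production failure in place and could not restore any lost clones. Some variants may harm their hosts and spread to neighboring cells through F pili. Close that route by moving production into an F-negative strain.

Transform DH5alpha with your helper DNA and make it electrocompetent. Purify plasmids from the TG1 library grown without helper, then electroporate them into those cells. For N equally abundant clones, T transformants retain a fraction 1 − exp(−T/N), so aim for at least 30 million to keep about 95%.

After recovery, shake overnight at 32°C in a non-baffled flask containing 50 µg/mL ampicillin and 70 µg/mL kanamycin. Titer on TG1, expecting 10^10 to 10^11 colony-forming units per mL. One milliliter of buffered, blocked supernatant should then suffice. After every selection, infect TG1, purify the plasmids and electroporate again.

Support comes from few libraries, and the mechanism is uncertain. To check yours, superinfect an equal mixture of parent and library cells. A yield far below half the parent's indicates suppression.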